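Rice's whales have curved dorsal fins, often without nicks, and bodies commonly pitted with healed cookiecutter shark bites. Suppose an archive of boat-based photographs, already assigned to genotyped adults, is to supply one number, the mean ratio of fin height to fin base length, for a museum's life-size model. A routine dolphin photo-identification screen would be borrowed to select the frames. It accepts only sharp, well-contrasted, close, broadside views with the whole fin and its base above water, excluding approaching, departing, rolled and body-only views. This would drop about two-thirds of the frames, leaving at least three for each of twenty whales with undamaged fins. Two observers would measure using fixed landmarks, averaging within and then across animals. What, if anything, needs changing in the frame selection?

The required quantity is a ratio of two lengths in the plane of the fin, so absolute scale cancels. What matters is whether the screen admits distorted views or favours particular fin shapes.

A dolphin identification screen could discard useful information in this species, because body-only views show the bite scars that distinguish whales with unnicked fins. Here, however, the photographs are already assigned to genotyped adults, so losing those views costs no identities. The listed criteria also concern image quality rather than distinctiveness, so smooth fins are not penalised.

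The angle restrictions suit the measurement. Approaching or departing views shorten the apparent base and inflate the ratio, while roll shortens the apparent height. A residual misalignment of ten degrees changes a projected length by only about 1.5 percent. Requiring close views could introduce perspective distortion, but a thin fin seen broadside from many metres away lies at almost one distance from the camera.

Requiring an exposed base favours high surfacings, but the fin is stiff connective tissue and should keep essentially the same shape throughout a surfacing. Relaxing that rule would hide the landmarks needed for both lengths. Close views may also favour approachable whales, but approachability has no evident mechanical link to adult fin proportions.

Finally, dropping two-thirds of the frames still leaves at least three for each of twenty animals, and averaging within animals prevents frequently photographed whales from dominating. If individual ratios varied by an illustrative 15 percent, the standard error of the mean would be about 3.4 percent, or roughly 1.7 centimetres on a fin half a metre tall. That is adequate for a museum model, and restoring oblique frames would add bias.

Nothing in the frame selection needs changing, and the screen should be used as proposed.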